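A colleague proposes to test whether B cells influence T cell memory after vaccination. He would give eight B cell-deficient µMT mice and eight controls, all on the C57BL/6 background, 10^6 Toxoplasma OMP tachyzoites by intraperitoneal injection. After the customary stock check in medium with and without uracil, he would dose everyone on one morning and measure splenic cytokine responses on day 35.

The point to review is whether the animals can be expected to reach day 35. Uracil dependence alone does not settle that. The same inoculum multiplies without reverting in Rag1−/− mice and kills them in two to three weeks, and it is also fatal in mice lacking αβ T cells or IL-10. A late harvest in those lines would need redesigning, and an untested line would need a pilot.

His knockouts, however, lack B cells, and this dose of OMP is nonlethal in B cell-deficient C57BL/6 mice. He is keeping the route and background for which that holds. There is consequently no reason to add a preliminary survival group or bring the harvest forward.

His culture check is also the right one for its purpose, which is to catch reversion or contamination with wild-type parasites. I approve the plan as written. He should use a stock that grows only with uracil, dose all sixteen mice under normal welfare monitoring, and harvest on day 35.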